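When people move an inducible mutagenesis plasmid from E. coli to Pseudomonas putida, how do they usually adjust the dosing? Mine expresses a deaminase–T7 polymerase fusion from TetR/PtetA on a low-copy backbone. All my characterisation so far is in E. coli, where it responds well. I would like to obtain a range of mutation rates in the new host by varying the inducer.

Best answer: Find out whether the inducer does anything before adjusting it. Rescaling the doses presumes that the response survives the transfer, yet a well-repressed cassette can become essentially constitutive in P. putida, even on a low-copy vector. Every tube in your series would then get about the same amount of mutator.

Substitute GFP for the fusion and leave the rest of the plasmid alone. In each host, compare no inducer with full inducer by cytometry at the start and after one and two hours. Run an empty vector too, since untreated cells may be far from dark. Using medians, fold induction is (induced − empty)/(uninduced − empty). A titration is worthwhile only if the peaks move apart.

If both are bright and the ratio is about one, assume that mutagenesis begins at transformation. Set its strength through your choice of deaminase and whether uracil-DNA glycosylase is active, or rework the regulator if you need timing.

Support for complete loss of control is limited to one cassette on pSEVA221 in the EM42 lineage. Labs get varied results with other designs, including inducible ones also called TetR/PtetA, so let your own measurement decide.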